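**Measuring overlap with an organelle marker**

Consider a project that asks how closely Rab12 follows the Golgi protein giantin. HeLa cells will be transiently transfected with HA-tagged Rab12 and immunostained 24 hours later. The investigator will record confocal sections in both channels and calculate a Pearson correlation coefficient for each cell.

The most important choice comes before any antibody is added. Aldehydes lock soluble proteins in place, and cells fixed straight from culture display Rab12 throughout the cytoplasm. A coefficient calculated from such images can suggest a purely cytosolic protein. Cells first emptied of cytosol display a Golgi pattern, most likely because a bound population is no longer obscured, although the procedure might itself alter which membranes carry Rab12.

Prepare a buffer of 20 mM HEPES at pH 7.2, 110 mM potassium acetate and 2 mM magnesium acetate. After two rinses, cover the living cells with buffer containing 40 µg/mL digitonin and leave them on ice for 5 minutes. Wash away the released material, fix and stain. A parallel sample expressing soluble GFP should lose its fluorescence, and an untransfected sample establishes the background.

Laboratories disagree about the pattern, so inspect the giantin overlay and look for the same structure in faint, unextracted cells. Report coefficients for both preparations, identifying the extracted value as a measure of wash-resistant Rab12 only.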